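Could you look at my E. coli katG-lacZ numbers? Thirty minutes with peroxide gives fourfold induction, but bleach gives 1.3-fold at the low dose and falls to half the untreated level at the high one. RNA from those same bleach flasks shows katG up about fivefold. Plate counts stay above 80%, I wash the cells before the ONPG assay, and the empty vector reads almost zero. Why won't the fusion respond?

Your promoter is probably responding, but bleach is damaging the reporter. Hypochlorite oxidizes and aggregates proteins at doses cells survive, which plate counts and the empty vector won't reveal. The RNA shows that katG is induced, and washing makes carryover into the assay unlikely but can't undo damage.

I'd consider these causes, in order:

1. Beta-galactosidase is being inactivated inside the cells. This best explains the drop below untreated, since the enzyme is normally stable and merely stopping synthesis shouldn't halve it in 30 minutes. Use a lower dose or a shorter pulse.

2. Translation has stalled, so the extra message isn't becoming protein. This could well be happening too, and plate counts would miss it because cells recover on the plate. A recovery period should help.

3. The fusion isn't being transcribed like the native gene. This is less likely given the peroxide response, but you can check by measuring lacZ message in your existing RNA. If it's flat while katG rises, try a longer promoter fragment in single copy.

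To separate the first two, use a strain with an intact lac operon. Induce one culture with 1 mM IPTG, wash, add chloramphenicol to stop synthesis, and then treat with or without bleach. Lost activity means damage to existing enzyme. In a second culture, add IPTG just after treating and quenching. Slower accumulation than in the unbleached control means cells are struggling to make new active enzyme. Test peroxide too. It's gentler and may spare the enzyme at your dose, but your fourfold could be an underestimate.

For your next run, expose cells to the low dose and half of it for 10 minutes, quench with 10 mM sodium thiosulfate, and resuspend in warm medium. Sample after 0, 30 and 60 minutes, handling untreated cells identically. Use freshly diluted bleach, minimal medium and a fixed cell density, since organic material consumes hypochlorite.

Compare bleach with peroxide by RT-qPCR on both, since unequal reporter losses can reverse their ranking. Trust enzyme activity only at doses that spare preformed enzyme and don't lower a constitutive fusion's activity relative to its lacZ message. Don't use the loss as a correction factor, since old and newly made enzyme get different exposures. Switching to GFP or luciferase is unlikely to help, as both still depend on translation and folding.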